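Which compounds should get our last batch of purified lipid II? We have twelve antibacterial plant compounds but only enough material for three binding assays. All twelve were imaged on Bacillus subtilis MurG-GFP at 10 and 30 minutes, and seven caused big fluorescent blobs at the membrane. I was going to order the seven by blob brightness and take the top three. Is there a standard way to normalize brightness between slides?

Even perfectly normalized brightness could spend your lipid II on depolarizers. Valinomycin makes big MurG blobs without binding lipid II, apparently by causing the fluid membrane domains that house MurG to cluster.

Sort your seven by what the rest of each phase-dense cell looks like:

- If small membrane foci survive, the compound resembles valinomycin and gets lower priority.
- If they have vanished, it resembles vancomycin and is a good candidate.
- If fluorescence has also entered the cytosol, it resembles nisin. Keep it, though membrane damage might explain that signal.

Lean on the 10-minute images, since small foci dwindle with longer depolarization. These are qualitative patterns from one drug per class, so run those three references yourself, with all doses slowing growth by 50–70% and 300 mM KCl for valinomycin and its control.

Then check the shortlist for depolarization using DiSC3(5) and GFP-MinD, and overlay GFP-MreB frames taken 30 seconds apart. Give your lipid II to compounds that stop the unclustered, membrane-bound MreB, because that is better evidence of arrested wall synthesis.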